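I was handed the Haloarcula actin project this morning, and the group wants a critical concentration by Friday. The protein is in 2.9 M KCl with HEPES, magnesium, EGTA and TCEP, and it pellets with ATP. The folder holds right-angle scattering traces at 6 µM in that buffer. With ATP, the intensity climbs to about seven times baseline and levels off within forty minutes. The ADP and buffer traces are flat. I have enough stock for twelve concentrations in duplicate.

Will I be able to see the polymer? Haloarchaeal actins can sediment while giving no detectable scattering, and that would call for a crowder such as PEG. But these traces already show a strong, ATP-dependent rise in plain buffer. PEG would only risk shifting my answer, so I'll run the ordinary titration. I'll let every dilution plateau, allowing longer for the weakest, subtract buffer blanks and fit I = b + m·max(0, C − Cc) against total concentration C. I need several points below the bend, which gives my apparent critical concentration.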